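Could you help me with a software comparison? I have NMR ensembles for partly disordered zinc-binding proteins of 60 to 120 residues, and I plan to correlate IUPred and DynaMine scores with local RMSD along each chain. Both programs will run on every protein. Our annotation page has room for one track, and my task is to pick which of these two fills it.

Plain correlation misleads when it is offered as proof of an advance in flexibility prediction, since several established tools do not significantly outperform ranking predicted coil over strand over helix. You, however, are choosing between two programs on identical proteins. Subtracting that baseline from both would leave their difference unchanged.

Go ahead as planned. Calculate each program's Spearman correlation with local RMSD in every protein, and summarize the paired differences with a median, a confidence interval and a Wilcoxon signed-rank test. Install the clear winner or, failing one, the more convenient program.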